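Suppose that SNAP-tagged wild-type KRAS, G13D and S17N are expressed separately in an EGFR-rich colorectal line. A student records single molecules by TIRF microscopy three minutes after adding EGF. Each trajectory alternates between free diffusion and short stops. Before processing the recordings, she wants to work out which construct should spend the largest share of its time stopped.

Begin with one molecule, which may be free, bound to an activator or bound to an effector. Over tracked time t, it spends pᵢt in state i. If that state is trapped for a fraction fᵢ of the time, it contributes pᵢfᵢt. Summing and dividing by t gives

T = Σ pᵢfᵢ ≈ p_free f_free + p_SOS1 f_SOS1 + p_BRAF f_BRAF.

Ranking by activity considers only the last term. Yet after EGF, f_SOS1 can be about twice f_BRAF. Neglecting free-state trapping then gives

T ≈ f_BRAF(2p_SOS1 + p_BRAF).

Time on the activator therefore counts double. S17N binds effectors poorly but holds exchange factor tightly. It overtakes a mainly effector-bound G13D once its SOS1 occupancy exceeds about half of G13D's BRAF occupancy. With strong SOS1 recruitment, the likely order is S17N, G13D, then wild-type, and starved wild-type is the appropriate low reference.

To estimate each f, the student should track SOS1 and BRAF three minutes after EGF. The model is rough and experience differs among laboratories, so she should test whether depleting SOS1 lowers S17N trapping.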